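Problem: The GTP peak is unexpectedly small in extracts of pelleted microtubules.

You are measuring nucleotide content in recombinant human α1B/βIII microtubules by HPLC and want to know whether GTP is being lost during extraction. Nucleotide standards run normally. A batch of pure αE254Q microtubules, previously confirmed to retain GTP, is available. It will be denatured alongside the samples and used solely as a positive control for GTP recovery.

Pure αE254Q misleads when its growth or lattice geometry is taken to represent the native cap, which is why such work uses about 20% Q with 80% αE254N. This control only has to contain GTP, so use the batch as it is.

Wash the pellet to remove free nucleotide, measure its protein content and extract it with your samples. Expect close to two GTP molecules per dimer. Low total nucleotide suggests poor recovery, while substantial GDP suggests breakdown during handling. Keep extracts cold and neutralize acid promptly.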